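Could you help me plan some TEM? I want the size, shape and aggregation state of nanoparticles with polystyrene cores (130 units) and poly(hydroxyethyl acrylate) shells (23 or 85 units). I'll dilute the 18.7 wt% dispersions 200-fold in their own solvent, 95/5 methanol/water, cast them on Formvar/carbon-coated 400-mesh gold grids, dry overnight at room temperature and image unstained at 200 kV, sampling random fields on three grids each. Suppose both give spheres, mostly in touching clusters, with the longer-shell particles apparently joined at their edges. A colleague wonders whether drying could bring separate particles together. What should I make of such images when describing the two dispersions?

You can describe both samples as spheres and report their dry sizes, but these images won't tell you whether either is aggregated or fused in dispersion. Your colleague is right.

After dilution you still have about 0.09 wt% solids. As the droplet evaporates, the particles concentrate and capillary forces pull them into contact, so even a perfectly stable dispersion commonly dries into clusters. Poly(hydroxyethyl acrylate) is also soft at room temperature, so neighbouring shells can merge while the glassy polystyrene cores keep their shape. The 85-unit shells supply much more material for such bridges than the 23-unit shells, which could explain the whole difference between your samples. Random fields on three grids won't resolve this, because every grid dries the same way.

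Measure particles with clear outlines, bearing in mind that unstained shells are poorly defined, and write "spherical particles, clustered after drying". For aggregation, run dynamic light scattering in 95/5 methanol/water. A narrow population consistent with one core plus its swollen shell would support separate particles, whereas much larger sizes would indicate clusters in the liquid.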